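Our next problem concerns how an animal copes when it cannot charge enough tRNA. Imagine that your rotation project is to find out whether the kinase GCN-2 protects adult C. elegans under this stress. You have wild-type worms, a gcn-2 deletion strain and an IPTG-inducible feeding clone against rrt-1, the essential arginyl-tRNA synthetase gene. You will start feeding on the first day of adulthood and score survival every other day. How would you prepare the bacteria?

Most of you would induce with 1 mM IPTG to get the strongest knockdown, and you would risk dismissing a gene that protects the animal. At that dose, gcn-2 mutants and wild type die about equally early. Induce with 0.25 mM, and the mutants live roughly 10% less than wild type. The strains and the clone are the same, but your conclusion is reversed.

So learn to recognize this picture: life is sharply shortened in both genotypes, and the curves lie together. When you see it, try less inducer before saying that the gene has no role. I can't promise that a gap will open with some other clone or mutant, and there you should run both doses side by side. Early death alone is no objection, by the way. A dose can shorten wild-type life considerably and still separate the strains.

You also need each genotype on identically induced empty vector, or you could mistake a naturally short life for sensitivity. For your rotation, then, set up those four groups, and add IPTG to 0.25 mM in the liquid cultures before you seed the plates.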